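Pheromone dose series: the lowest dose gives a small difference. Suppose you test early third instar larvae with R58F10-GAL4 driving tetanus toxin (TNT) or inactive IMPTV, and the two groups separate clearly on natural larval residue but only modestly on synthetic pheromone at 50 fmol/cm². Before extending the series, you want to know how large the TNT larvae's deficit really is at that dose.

Check the reference first. At this dilute dose, IMPTV larvae are less attracted than non-expressing larvae, so the two-group gap understates the total deficit. They remain attracted to the much more concentrated residue, which does not establish that they are normal at low doses.

Repeat the assay with a third, background-matched genotype carrying UAS-TNT and the driver's empty landing site. Call its mean B, the IMPTV mean I and the TNT mean T. Estimate B − T, B − I and I − T with confidence intervals.

If I matches B within a narrow interval in your stocks, IMPTV can serve as the reference at that dose. If I is lower, run the driver alone and UAS-IMPTV alone beside the other groups. A low score in either makes that line the suspect, and backcrossing or replacing it may help. A low score only when both are present implicates IMPTV expression.

Include all three genotypes at each new dose. Report B − T as the full deficit and, given comparable expression, I − T as the conservative contribution of synaptic block.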